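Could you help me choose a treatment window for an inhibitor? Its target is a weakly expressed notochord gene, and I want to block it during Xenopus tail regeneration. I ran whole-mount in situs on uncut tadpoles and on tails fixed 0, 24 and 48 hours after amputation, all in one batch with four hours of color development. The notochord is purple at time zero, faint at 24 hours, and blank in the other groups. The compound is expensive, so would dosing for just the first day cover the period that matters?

A closed notochord admits reagents poorly. Amputation opens it, and wound epithelium covers it again within a day. Even a constantly expressed gene could therefore produce your pattern, and sharing a batch does nothing to correct that. You could end up withdrawing the drug while its target is still being made.

Before choosing a window, repeat the series with conditions chosen on the healed tails.

1. Pilot the digestion on spare 24- and 48-hour samples, starting with 10 µg/mL proteinase K at room temperature. Adjust concentration and temperature until the notochord stains while the blastema and wound epithelium remain intact.
2. Give the healed experimental tails 15 minutes of that digestion.
3. Allow 10 minutes for every wash in PBS with 0.2% Tween.
4. Develop for about 24 hours in BM Purple with levamisole, stopping sooner if matched sense controls darken. Your four-hour blanks are inconclusive.
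5. Keep time-zero tails as positive controls under your usual protocol, and put a few through the longer version too. Those may saturate.
6. Fix some uncut tadpoles, then cut their tails before hybridizing. Antisense-specific notochord signal means that the transcript preceded injury. Sense probes alone cannot test access, since they only report background and trapping.
7. Verify any remaining rise or fall with a reporter line or by hybridizing on sections. Slicing your stained specimens will not help, because the barrier was present during staining. Quantitative RT-PCR can check the overall trend, although stumps contain many other tissues.

These timings have only qualitative support from one laboratory, and nobody can say from that evidence which extension matters most. They can recover signal without necessarily equalizing access, so do not schedule doses by shade of purple. If expression persists at 48 hours, include a treatment that covers that period.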